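Four days after receiving new genes, a Nicotiana leaf glows with fluorescent reporter, yet a working cytosolic pathway for the bioplastic PHB may show no product. Polymer probably just accumulates slowly, and is measurable on day thirteen after a second infiltration.

Similarly, an enzyme injected into mouse brain ventricles stains mainly around vessels for a day, appearing in hippocampal neurons by about two days, possibly because transport is slow. In both, sampling when the first sign appears makes an unfinished process look unsuccessful.

**Exercise**

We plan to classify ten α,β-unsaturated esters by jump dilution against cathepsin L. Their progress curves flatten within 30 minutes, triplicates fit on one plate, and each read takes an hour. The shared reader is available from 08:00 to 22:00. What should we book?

**Solution**

Flattening is the first sign here, like the glow or the stained vessels. The later outcome is permanent inactivation, probably by slow bonding within the complex. One morning read could therefore misfile inactivators as reversible.

Book two slots, because these esters can take hours to become irreversible, whatever their progress curves suggest. At 08:00, mix 100 nM enzyme with 500 nM ester and start the vehicle controls. Dilute portions 100-fold into substrate at 09:00 and 20:00, comparing each with its equally aged control. Report recovery that collapses by evening as provisional slow inactivation, and reserve "reversible" for substantial recovery that holds from 1 to 12 hours.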